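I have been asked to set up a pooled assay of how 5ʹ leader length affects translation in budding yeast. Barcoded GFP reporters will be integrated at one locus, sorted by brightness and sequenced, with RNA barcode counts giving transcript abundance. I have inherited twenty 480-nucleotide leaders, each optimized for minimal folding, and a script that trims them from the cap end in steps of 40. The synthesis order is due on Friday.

Twenty parents look like replication, but they all came from one scoring rule. Avoiding base pairs can enrich short cytosine-rich motifs reported to repress yeast initiation. Longer fragments would then carry more copies in every family, and pooling would give me a precise overestimate of the cost of length. Trimming also gives each fragment a different cap end, which may change ribosome recruitment.

I will therefore regenerate the parents with those motifs and upstream start codons forbidden, junctions included. Banning adjacent cytosines removes both implicated motifs, though that shortcut is untested. Every construct gets the same first 45 nucleotides and start codon context, with length added between them. I will check pairing for each complete mRNA and tabulate motifs against length, including adenine-rich tracts, which could hide a cost.

Once transcript starts are confirmed, I can divide fluorescence by RNA abundance. Losing about half between 50 and 500 nucleotides is a tentative expectation. If a family falls much faster, I will rewrite its added segments at the same length and see whether expression recovers.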